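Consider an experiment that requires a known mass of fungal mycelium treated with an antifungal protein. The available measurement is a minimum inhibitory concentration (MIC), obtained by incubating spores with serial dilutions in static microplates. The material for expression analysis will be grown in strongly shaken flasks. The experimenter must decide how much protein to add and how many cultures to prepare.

Begin with what an MIC records. Growth depends on both dose and culture conditions, so write the yield as Y(c, conditions). The MIC is the lowest tested c at which growth is undetectable under plate conditions. Moving to flasks changes aeration, mixing and volume, and often medium, inoculum and readout time. One point on the plate curve therefore cannot locate the flask curve.

The gap can be large. Protein present from inoculation can abolish flask growth near MIC/60 and reduce it by about 95% near MIC/130, despite richer medium and more spores. A seemingly cautious MIC/10 or MIC/40 may thus yield nothing. These magnitudes rest on one protein and one fungus, and the cause is unknown, so they only indicate how far to search. The procedure follows from this.

1. Decide when exposure begins. For an acute response, accumulate biomass first, then try MIC/4 for one to three hours. For growth under continuous exposure, dose at inoculation and continue below. The two designs can move the same gene in opposite directions.
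2. Because Y depends on conditions, run a pilot with the final vessel, volume, shaking, medium, inoculum and harvest time. Include any overexpressing strains, whose growth on agar may conceal a poor flask yield.
3. Because partial growth may lie well below MIC/100, use twofold steps from MIC/16 to MIC/1,000, plus an untreated control. Extend either end until partial growth is bracketed.
4. Weigh the harvests and choose a dose with reproducible inhibition and a usable yield. One doubling can erase a small harvest.
5. For a required mass M, prepare N = M/Y(c) flasks per replicate, rounded up. Needing 0.9 g at 0.12 g per flask means eight flasks. When Y is zero, no N works, and the dose must fall.
6. Compare Y(c)/Y(0) in the main run with the pilot value. If this ratio is very small, expression differences may partly reflect delayed development.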